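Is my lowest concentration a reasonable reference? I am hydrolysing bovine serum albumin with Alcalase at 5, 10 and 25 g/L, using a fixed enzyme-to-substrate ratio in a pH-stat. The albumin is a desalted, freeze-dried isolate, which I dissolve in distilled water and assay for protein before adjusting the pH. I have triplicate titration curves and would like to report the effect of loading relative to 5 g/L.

Yes, go ahead. A dilute reference becomes misleading when a crude substrate, such as citrated plasma, brings along small solutes that depress hydrolysis throughout the series. Your albumin has already been desalted and is dissolved in distilled water, so dialysis would have little to remove.

Calculate the degree of hydrolysis from base consumption as usual, using the peptide bond content for albumin and the dissociation factor for your pH and temperature. Compare the means at the same reaction time, and report each difference from 5 g/L with its uncertainty.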